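When a mammalian receptor's outer portion displays poorly on yeast, a hasty reader blames its fold alone. But cutting away a short greasy stretch that normally lies beside the membrane can improve display considerably. That leftover probably makes the protein clump inside the cell.

Spectrin offers a companion case. Remove its first domain, and its binding to a partner is barely detectable in yeast. Remove the next helix too, and binding becomes strong, probably because the site is uncovered. Both proteins perform better after losing more.

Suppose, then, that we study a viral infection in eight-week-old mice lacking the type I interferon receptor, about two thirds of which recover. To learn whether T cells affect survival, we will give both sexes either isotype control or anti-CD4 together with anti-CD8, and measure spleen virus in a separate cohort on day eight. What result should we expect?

We are sampling only the far end of a series of removals, and whatever remains midway can be a liability. Singly depleted mice correspond to those incompletely trimmed proteins, in pattern only. The remaining subset might injure tissue when unrestrained. So survival could look nearly normal even if each subset matters greatly, and we would wrongly lose interest.

In such mice, losing both subsets can indeed be significantly less lethal than losing either. Elsewhere it is the most lethal treatment, so we must check our own model. The protein chemists needed a bigger cut, whereas we need the smaller ones. Run control, anti-CD4, anti-CD8 and combined groups from the outset, with about 25 each to detect a fall to 20% survival. Weigh daily and measure tissue virus at around three weeks, because day eight can miss impaired clearance.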